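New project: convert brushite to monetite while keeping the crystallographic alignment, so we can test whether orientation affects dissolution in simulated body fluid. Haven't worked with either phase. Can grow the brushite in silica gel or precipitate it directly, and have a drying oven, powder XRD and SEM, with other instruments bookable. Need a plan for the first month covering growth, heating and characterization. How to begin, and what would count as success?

Start both growth routes, because crystal size may decide whether alignment survives. Gel plates are easier to orient, but in structurally similar gypsum, millimetre crystals can lose alignment inside, apparently because trapped water dissolves and reprecipitates them, while micrometre grains keep it. Brushite may differ, so test it.

1. In week one, set sodium metasilicate solution (about 1.04 g/mL) with phosphoric acid near pH 5 to 6, then overlay with 0.5 to 1 M calcium chloride. Allow two to three weeks. For powder, mix 0.1 M calcium chloride and disodium phosphate at room temperature near pH 5.5.
2. In week two, heat thin layers of powder at 180, 200 and 220 °C for two to twelve hours. With copper radiation, brushite's 11.6° peak should vanish as monetite appears near 26.5° and 30.2°. Expect 10.5% mass loss per water molecule, or 20.9% overall.
3. In week three, wash and photograph the plates, sort by thickness, then convert them under the mildest successful conditions, ramping at about 1 °C/min.
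4. In week four, compare XRD of intact and ground plates, examine cracking by SEM, and measure bulk alignment using pole figures or a single crystal diffractometer, preferably with penetrating molybdenum radiation. Check converted powder grains for single crystal spots by brief, low dose electron diffraction. Book both now.

Success means handleable monetite plates with reproducible alignment across three specimens. Shape and surface alignment aren't proof, since a plate can survive with misoriented grains inside. If only the powder grains stay aligned, grow thinner plates. If the product is poorly crystalline, try humid heating, then recheck alignment.

For dissolution, plan to compare different faces of equally treated plates, since porosity could swamp orientation. Simulated body fluid can deposit apatite, so include a simple buffer control.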